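A neuroscientist using a method advertised as tolerating incomplete sampling would naturally include every recorded neuron. Yet with calcium imaging, which follows fixed cells in slow frames, small samples lower the estimate of how strongly activity propagates. Animals can then differ merely through cell count. Something nobody meant to compare has entered the comparison.

Now take a memory experiment.

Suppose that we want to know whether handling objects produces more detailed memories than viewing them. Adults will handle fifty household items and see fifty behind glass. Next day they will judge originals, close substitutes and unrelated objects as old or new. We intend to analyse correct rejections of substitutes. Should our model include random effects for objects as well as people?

Probably, but that outcome has an uninvited contributor too, and random effects won't remove one that varies with condition. For cell count, read retrieval failure. If viewed objects are forgotten more, their substitutes will be rejected more for that reason, hiding or reversing a benefit of handling. Such reversals occur between emotional and neutral scenes; here we should suspect one and check.

We can discard neurons afterwards, but we can't sort "new" answers into forgotten originals and noticed changes. So offer "similar" from the start. Model that response, comparing substitutes in each condition with the unrelated-object baseline. Then examine "new" separately. If forgetting is interfering, viewed objects' substitutes should draw an excess of it.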